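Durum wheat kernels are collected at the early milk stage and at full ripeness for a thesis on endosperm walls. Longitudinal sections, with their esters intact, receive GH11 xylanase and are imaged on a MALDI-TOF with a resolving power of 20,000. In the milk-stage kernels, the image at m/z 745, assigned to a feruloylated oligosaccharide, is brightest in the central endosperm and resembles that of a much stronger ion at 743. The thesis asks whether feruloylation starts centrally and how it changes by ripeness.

**1. The 745 image follows a stronger ion two daltons lighter. Why does that matter in such young kernels?**

It suggests that 745 is largely an isotope peak. Sodium adducts obey this formula:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Five pentoses with one acetyl give 743.221, with an M+2 isotope near 745.227. Four pentoses with one feruloyl give 745.215. Distinguishing these requires a resolving power of roughly 70,000, and 875 interferes with 877 in the same way. Young arabinoxylan is so acetylated that an isotope with a tenth of its parent's intensity can swamp the ferulate signal.

**2. How should new sections be prepared?**

The essential change is to include acetylxylan esterase with the xylanase. Alkali cannot do this job, as it also hydrolyzes ferulate esters. Take a CE6 enzyme, for example, and establish that it does not attack a feruloylated standard.

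After desalting both enzymes into water, mist on 0.3 µL/mm², with xylanase initially near 5 U/mL. Incubate at saturated humidity and 40 °C for three hours. Step up the esterase until milk-stage spectra lack 42 Da ladders. Ripe kernels should preferably get the same mixture, because it changes the pool of unmodified oligomers.

Reserve adjacent sections for xylanase alone, which shows where acetylation lies. Lichenase is needed only for β-glucan. Spray all sections equally with an internal standard such as xyloglucan heptasaccharide, since young tissue can yield far more signal per amount. Finish with equimolar DHB and dimethylaniline for an even matrix.

**3. What would justify a conclusion about development?**

A central signal at 745 and 877 must outlast the removal of 743 and 875. This check matters because experience across wheat types is limited. Any residual parent calls for subtracting its predicted M+2 intensity, and a small difference remains doubtful. Stages can then be compared by feruloylated-to-nonferuloylated ratios, which are only relative because ionization efficiencies differ.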